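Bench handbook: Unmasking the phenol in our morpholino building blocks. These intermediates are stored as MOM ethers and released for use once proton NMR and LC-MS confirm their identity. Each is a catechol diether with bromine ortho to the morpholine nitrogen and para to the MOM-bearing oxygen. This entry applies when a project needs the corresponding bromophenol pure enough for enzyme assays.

1. Avoid HCl and hydrochloride salts, because these rings can exchange bromine for chlorine or hydrogen.
2. Cool a 0.1 M solution in dry methanol to −60 °C, because the next addition releases heat.
3. Slowly add 0.30 mL of acetyl bromide per mmol. This generates HBr, so any liberated halogen should rebuild the bromide.
4. Stir for 30 minutes cold, then about 12 hours at room temperature, to complete cleavage.
5. Evaporate under vacuum, which gives the hydrobromide directly.
6. Check for chlorinated and debrominated material by LC-MS, because precedent is sparse.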